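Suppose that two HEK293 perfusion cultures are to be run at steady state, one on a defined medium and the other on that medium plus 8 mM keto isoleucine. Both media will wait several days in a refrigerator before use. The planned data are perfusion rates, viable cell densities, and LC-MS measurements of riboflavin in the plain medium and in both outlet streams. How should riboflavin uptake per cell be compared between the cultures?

The customary calculation subtracts each outlet concentration from that of the plain medium, but this assumes that supplementation leaves riboflavin untouched. In a refrigerated CHO formulation, 10 mM keto isoleucine takes away around two-thirds of the riboflavin signal without cells, probably through faster degradation. A HEK293 medium may behave similarly.

To derive the right calculation, follow the vitamin from bottle to outlet. Let P be its concentration in plain medium at the time of use, and let G be any shortfall in the supplemented bottle. The supplemented culture receives

Cin = P − G.

At perfusion rate D, riboflavin enters each unit of vessel volume at D × Cin and leaves at D × Cout. Cells at viable density Xv remove q × Xv, and chemical loss within the vessel removes it at a rate r. At steady state these terms balance:

D × Cin = D × Cout + q × Xv + r.

Solving for uptake gives

q = [D × (Cin − Cout) − r]/Xv.

Putting P in place of Cin adds D × G/Xv to the answer. That error falls entirely on the supplemented culture, where it looks like a treatment effect. Replication cannot remove it, and outlet data cannot separate G from consumption.

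The inlet therefore needs its own measurement. Sample both finished media after mixing and as they are fed. Split each sample into equal portions, add increasing known amounts of riboflavin, and bring them to equal volume. Fit signal against added concentration. The intercept divided by the slope, corrected for dilution, gives the original concentration with matrix effects accounted for. Treat outlet samples likewise, and estimate r from each medium held without cells under culture conditions.

The CHO figure is too approximate to supply G. Calculate each q from that culture's measured inlet, and share one value only if the media agree throughout use.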